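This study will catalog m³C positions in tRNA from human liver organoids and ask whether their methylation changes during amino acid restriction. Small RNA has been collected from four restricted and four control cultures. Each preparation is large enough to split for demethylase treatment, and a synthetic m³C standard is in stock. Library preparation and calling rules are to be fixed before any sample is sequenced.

**Enzyme.** We will use ProtoScript II because it combines good m³C bypass with frequent misincorporation, despite descending from M-MuLV. Selecting HIV-1 RT for low fidelity, or RT-1306 for m¹A performance, would rely on properties that need not transfer to m³C.

**Libraries.** After adding the standard and ligating the 3′ adapter, we will treat two-thirds with AlkB D135S (two hours, 25 °C), reserving the remainder as untreated replicates. Reverse transcription will use the supplied buffer, 1 mM dNTPs and 10 mM DTT (one hour at 42 °C, then 16 hours at 35 °C). The cDNA will receive the second adapter.

**Verification.** Evidence for the enzyme preference is limited, so we will measure the standard's mutated read-through reads as a share of all reads reaching its site, stops included. Serine and threonine position 32 will provide internal controls.

**Calls.** Mutation rate will equal non-C calls over coverage. Initial minimums will be 20 reads, 20% mutation and a 50% reduction after AlkB, adjusted for background and replicate agreement. Group differences will be reported as relative changes, and unfamiliar sites as candidates.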